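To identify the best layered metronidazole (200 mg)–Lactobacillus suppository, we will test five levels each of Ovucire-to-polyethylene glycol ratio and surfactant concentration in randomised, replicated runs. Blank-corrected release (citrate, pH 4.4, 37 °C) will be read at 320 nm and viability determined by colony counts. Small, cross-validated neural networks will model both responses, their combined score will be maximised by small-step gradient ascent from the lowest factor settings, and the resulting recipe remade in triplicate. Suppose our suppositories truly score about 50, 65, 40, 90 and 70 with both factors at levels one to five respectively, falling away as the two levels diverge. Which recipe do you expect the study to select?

Let's first check whether the materials could distort our scores. Molten Ovucire can heat-stress Lactobacillus, polyethylene glycol draws water from cells, and surfactant can damage their membranes, but those losses belong in a recipe's true score. Metronidazole carried onto the plates could lower counts artificially, although lactobacilli generally tolerate it well and serial dilution removes most of it.

Surfactant can also disperse fat into the warm citrate, scattering light at 320 nm. However, 200 mg of metronidazole gives a strong signal, and with dilution and matched blanks, we would hardly expect the remainder to reorder scores that differ by tens of points.

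Now let's draw the surface. We have a diagonal ridge with heights of 50, 65, 40, 90 and 70, and lower ground on either side. Starting at level one, we climb to 65 at level two. From there, going forward takes us down towards 40, and going sideways also takes us down. Small uphill steps cannot cross that valley, so we stop, even if our networks predict the peak of 90 perfectly.

Could small networks smooth the valley away and let us through? They would have to erase a 25-point drop followed by a 50-point rise. With replicated data, cross-validation should favour models that retain such a large feature, so we shouldn't count on that accident.

We should therefore expect the study to select a recipe with both the Ovucire-to-polyethylene glycol ratio and the surfactant near level two, scoring about 65. The triplicate remake will agree with the prediction and look reassuring, while missing the best recipe near level four for both, at about 90. To find that one, we should evaluate the fitted score on a dense grid across both factors, or restart the ascent from all 25 tested combinations, and then remake the overall winner.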